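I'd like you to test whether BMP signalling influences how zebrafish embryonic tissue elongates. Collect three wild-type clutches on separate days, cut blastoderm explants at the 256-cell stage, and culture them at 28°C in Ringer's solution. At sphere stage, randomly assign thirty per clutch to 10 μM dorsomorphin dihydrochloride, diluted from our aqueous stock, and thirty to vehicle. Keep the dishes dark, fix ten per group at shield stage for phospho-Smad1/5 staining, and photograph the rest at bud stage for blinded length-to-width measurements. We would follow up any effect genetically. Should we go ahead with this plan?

Dorsomorphin at 10 μM is a treatment for intact embryos, so I need to consider what changes once the yolk is cut away. The tissue must still have BMP signalling to inhibit, and it must elongate on its own. Blastoderm explants cut at the 256-cell stage retain maternal patterning determinants and can generally establish signalling domains and extend in simple saline. Adding the drug at sphere stage should catch most zygotic BMP activity, and the vehicle group will show whether both conditions are met in these clutches.

Without yolk to absorb the compound, the effective exposure could be higher, and sick explants might stay round for reasons unrelated to BMP. I cannot exclude that, although the cuts should have healed by sphere stage, the exposure lasts only about six hours, and gross damage would show in the photographs. Subtler effects on AMPK or other kinases could also alter shape, but the genetic follow-up is there to settle specificity, so a second inhibitor would add little now.

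Delivery worries me less. The dihydrochloride is water soluble, the acid it contributes at this dilution is negligible in buffered Ringer's, and darkness limits any light-related damage. If too little drug gets in, persistent phospho-Smad1/5 at shield stage will reveal it, so I am unlikely to mistake failed inhibition for evidence that BMP is irrelevant.

After fixation I will have twenty explants per group per clutch, or sixty per condition before losses. Cutting variation and clutch quality could obscure a small effect, but randomizing within clutches and measuring blind should let a substantial one show across the three days. Length-to-width ratio also captures a change in either direction, which matters because I am unsure whether less BMP would help or hinder extension here.

Yes, I would go ahead with the plan as written.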